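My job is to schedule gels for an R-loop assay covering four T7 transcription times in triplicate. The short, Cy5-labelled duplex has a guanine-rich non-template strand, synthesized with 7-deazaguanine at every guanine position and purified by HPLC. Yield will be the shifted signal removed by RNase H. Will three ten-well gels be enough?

The lane count depends on whether one enzyme can speak for every form present, because a form it overlooks gets recorded as nothing. I think of antithrombin, which recognizes only certain 3-O-sulfated sugar motifs and so can miss most of a cell's supply.

With guanine-rich templates, the displaced strand can fold into a stable quadruplex, and the R-loop may then partly survive digestion and be undercounted. Labs differ on that, so ordinary guanine would call for a digestion check and counting verified, undigested bands.

But quadruplexes need hydrogen bonds to guanine's N7, and this strand has carbon there throughout. It can neither fold into one nor share one with RNA. RNase H sensitivity is therefore a reasonable criterion. I'll run one replicate per gel, with four digested and undigested pairs and one untranscribed lane. Three gels will do.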